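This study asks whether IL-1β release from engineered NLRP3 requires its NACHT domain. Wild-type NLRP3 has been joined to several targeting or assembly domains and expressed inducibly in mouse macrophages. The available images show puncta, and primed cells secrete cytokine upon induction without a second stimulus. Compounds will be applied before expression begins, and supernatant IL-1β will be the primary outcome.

Such signals arise when a scaffold crowds NLRP3 together, which may loosen the closed conformation that MCC950 stabilizes. An unchanged response under MCC950 will therefore not be scored as NACHT independence, despite pretreatment and an intact binding site. We will also titrate oridonin, RRx-001 and CY-09, reporting 100 × treated/vehicle per construct at doses that spare a trimerized pyrin domain control. Suppression by these compounds, together with loss of activity upon Walker A mutation, will be scored as NACHT dependence. Conformational loosening will remain a hypothesis, since these assays cannot measure it.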